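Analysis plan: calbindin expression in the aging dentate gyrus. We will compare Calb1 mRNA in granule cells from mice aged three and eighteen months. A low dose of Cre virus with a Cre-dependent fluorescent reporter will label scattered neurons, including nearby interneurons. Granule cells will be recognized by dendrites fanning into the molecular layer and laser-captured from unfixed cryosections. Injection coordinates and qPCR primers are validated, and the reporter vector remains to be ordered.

**Reporter.** Both ages will receive eNpHR3.0-YFP, because cell assignment depends on dendrites and this multipass transmembrane fusion keeps them visible after drying and dehydration. Plain EGFP would be lost, apparently by leakage after thawing. Fresh embedding, with sections kept frozen until rapid dehydration, can preserve soluble reporters in somata. We would pilot that if cell bodies sufficed, but it is untested for dendrites.

**Feasibility.** Because retention has been described only qualitatively, collection will begin once unfixed pilot slides show individual dendrites at both ages, with approximately 10% labeling.

**Sampling.** Sections of 12 µm will undergo five minutes of air-drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. We will immediately capture 200 somata per mouse at 40×, lyse batches within an hour, pool them on one column and amplify the expected 400–600 pg of RNA.

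**Analysis.** We will look for roughly tenfold reporter enrichment over unlabeled neighbors and confirm identity with independent markers. Normalized Calb1 will be compared with each mouse as one replicate, acknowledging possible effects of the pump on transcription.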